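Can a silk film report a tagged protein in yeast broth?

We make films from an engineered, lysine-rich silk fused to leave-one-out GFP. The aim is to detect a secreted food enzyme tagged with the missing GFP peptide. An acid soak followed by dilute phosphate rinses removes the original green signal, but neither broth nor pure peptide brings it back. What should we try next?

Try 1.0–1.25 M NaCl in both the acid soak and the refolding rinses. Your silk is positively charged, and in dilute buffer the negative rim of GFP's emptied pocket probably clings to it, excluding the tag. Salt weakens that attraction. With positive Ultrabithorax fibers, 0.5 M is too little, while 1.5 M leaves high background. That window is unproven for silk, so test fresh films at 0.5–1.5 M in 0.25 M steps, with and without pure peptide, and keep the concentration giving the largest ratio between them.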